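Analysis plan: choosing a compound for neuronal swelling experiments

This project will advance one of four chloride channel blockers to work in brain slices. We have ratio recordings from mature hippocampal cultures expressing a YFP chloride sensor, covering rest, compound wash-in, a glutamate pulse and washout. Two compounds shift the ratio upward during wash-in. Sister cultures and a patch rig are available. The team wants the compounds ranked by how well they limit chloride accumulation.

Ranking will wait until the wash-in shifts are explained. Zeroing each trace just before glutamate could reward a compound that has already loaded the cell. A blocker can depolarize neurons and increase entry through unblocked pathways. At room temperature, passive chloride approaches [Cl]out × 10^(Vm/59), with Vm in millivolts, so 10 mV of depolarization lifts that level by roughly half.

1. We will apply each compound alone after a stable baseline in tetrodotoxin and matched vehicle, allow several minutes for settling, and report the shift separately.
2. As the main test, we will repeat this in about 8 mM external chloride, substituting gluconate. Loss of the rise will support influx, while persistence will point to pH or optical interference. A pH indicator will provide a second check, since substitution can alter pH.
3. We will record voltage in current clamp with compound, glutamate and both. This shows whether the compound depolarizes cells, and whether a smaller chloride peak could merely reflect weaker excitation.
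4. Gramicidin perforated patches will supply resting and chloride reversal potentials. Passive entry requires Vm to be positive to reversal, which may not hold in immature or already loaded cells.
5. We will apply 20 mM potassium for one minute to see whether depolarization mimics the rise. This is only supporting evidence, because potassium also reduces extrusion by KCC2.
6. We will tabulate baseline shift, peak above the new baseline, and recovery separately, comparing across compounds because none is specific.

The ranking will use the total chloride level reached, including any baseline rise supported as influx, with poor recovery counting against a compound.

Direct evidence that depolarization causes such rises is thin, so we will claim that mechanism only if holding voltage constant suppresses the shift. Effect sizes will need measuring again in slices.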